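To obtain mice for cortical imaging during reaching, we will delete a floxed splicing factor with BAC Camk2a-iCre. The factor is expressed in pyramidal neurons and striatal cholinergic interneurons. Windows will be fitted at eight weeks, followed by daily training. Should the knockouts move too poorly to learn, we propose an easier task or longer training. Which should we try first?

Review: Both fallbacks assume that the impairment arises in the cells you meant to alter. Yet an inherited recombinase leaves a lasting deletion wherever it has ever acted, including sparse populations that nobody thought to inspect. Those can have effects far beyond their numbers.

Here, poor reaching could originate in striatal cholinergic cells. Coaxing the mice through training would leave that defect in place, and you might present its consequences as the factor's function in cortex.

Despite its reputation for projection neurons, this driver reaches about 80% of cholinergic interneurons in rostral dorsal striatum. An efficiently deleted protein largely restricted to them there can disappear from 80–90% of the nuclei that normally carry it, with no loss of cells. Make histology your first response. Compare factor-positive cells per square millimeter with Cre-negative littermates, and count choline acetyltransferase-positive cells independently to distinguish deletion from possible cell loss. If the interneurons lack the factor, switch to viral Cre injected beneath the window before changing the task.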